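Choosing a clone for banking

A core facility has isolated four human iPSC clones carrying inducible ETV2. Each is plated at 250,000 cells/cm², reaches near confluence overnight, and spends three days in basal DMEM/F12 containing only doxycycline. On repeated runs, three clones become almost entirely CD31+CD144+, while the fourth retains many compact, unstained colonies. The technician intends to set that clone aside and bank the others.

A good clone can look poor when it is induced sparsely or in a supplemented medium such as LaSR, and insulin alone can depress purity. The remedy in that event is a crowded monolayer in unsupplemented medium. Here, every clone already received exactly that treatment, so the difference can reasonably be attributed to the clones themselves. The technician should bank the three that convert well, after routine quality checks. Because medium effects are not consistent across laboratories, anyone receiving a vial should confirm day 3 purity under their own conditions.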